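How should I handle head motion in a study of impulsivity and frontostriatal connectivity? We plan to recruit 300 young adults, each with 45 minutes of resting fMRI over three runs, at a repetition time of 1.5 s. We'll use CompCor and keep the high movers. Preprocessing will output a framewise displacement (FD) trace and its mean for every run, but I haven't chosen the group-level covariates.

Best answer: You have to turn a long record of a nuisance into a few numbers. Adjustment can only handle what those numbers retain, and an average retains nothing about bursts or rhythm.

If impulsive people move in a distinctive way, the effect of that style on connectivity could be credited to impulsivity, or could cancel a real association. Mean FD alone would leave this open, because spikiness, frequency content and autocorrelation form further reproducible dimensions of motion.

Compute twelve features per run. Start with the mean, median, standard deviation, skewness and log maximum, plus the shape and log scale of a gamma fit. From a maximal overlap wavelet transform, take the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Add the three Hurst estimates from MATLAB's wfbmesti.

Average over runs, standardize across people, and run principal component analysis. Test impulsivity against both features and components, then covary the first five components. Keep adding components while partial least squares with permutations can still predict residual connectivity from the features. Report the impulsivity effect with mean FD alone and with the components.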